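When two routes end in the same place, closing one can make it seem that it was barely used. My reading on the Golgi gives an example. Cells deprived of a sorting factor still clear fluorescent cargo from that compartment, apparently unsorted, through tubules. Timing its disappearance understates the defect or misses it altogether.

Bacteria engineered to insert phosphoserine at a stop codon tell a similar story. Without their termination factor, they can use an ordinary amino acid when insertion fails. The protein gets finished regardless, so its abundance is credited to machinery that may have made little of it.

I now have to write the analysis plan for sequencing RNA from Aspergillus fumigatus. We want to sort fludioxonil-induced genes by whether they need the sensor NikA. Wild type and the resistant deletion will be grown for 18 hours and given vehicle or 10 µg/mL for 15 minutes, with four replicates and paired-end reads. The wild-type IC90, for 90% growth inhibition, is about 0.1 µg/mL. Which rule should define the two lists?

Read counts, like cargo loss or protein yield, won't tell me which route was responsible. NikA is my sorting factor, and the counterpart of the tubules is whatever lets excess drug activate the SakA pathway without it. At our dose the mutant will partly induce SakA targets, so I could label genes independent that need NikA entirely at lower doses. No statistical cutoff would recover that information.

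Golgi researchers can block their tubules, but this bypass's mechanism is unknown, so I'll have to work below it. Although the mutant is resistant, it responds at 100 times the IC90, while staying flat at 1 and 10 times. Before ordering libraries, I'll test both strains with vehicle and 0.1, 1 and 10 µg/mL, measuring SakA phosphorylation and a few target transcripts. We'll sequence at the lowest dose that clearly activates wild type, and I'll classify genes by comparing each strain's change from its own vehicle at that dose.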